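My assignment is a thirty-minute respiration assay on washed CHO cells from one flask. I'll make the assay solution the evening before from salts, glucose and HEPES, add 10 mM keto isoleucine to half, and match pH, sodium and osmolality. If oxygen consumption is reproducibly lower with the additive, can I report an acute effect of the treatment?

The overnight wait makes me pause, because solutions that react on standing can end up differing in more than one ingredient. In complete medium, keto isoleucine can remove over half the riboflavin, probably by degradation, though thiamine survives its own adduct formation nearly undiminished. Respiration needs riboflavin-derived cofactors, so there I would measure the vitamin in each medium.

For that confounder to operate, however, the solution must contain riboflavin to lose. Mine has none, and both groups of cells bring the same reserves from the same flask.

I'll run the assay as written and normalize to viable cell number. A consistent decrease would support reporting that the treatment acutely lowers respiration in this buffer.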